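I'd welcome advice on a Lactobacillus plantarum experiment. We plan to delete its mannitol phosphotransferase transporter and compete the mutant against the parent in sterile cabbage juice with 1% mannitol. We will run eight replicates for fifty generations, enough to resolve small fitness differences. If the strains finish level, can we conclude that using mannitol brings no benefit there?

Low statistical power is the standard objection to a tie, but your design allows for that.

My hesitation is that you disable one mechanism and record an outcome that others might also deliver. Whenever they do, the disabled one seems needless. In yeast binding tests, a kinase stripped of its activity can still bring two proteins together, probably as a physical bridge, so phosphorylation wrongly looks irrelevant.

If another importer admits mannitol, both your strains will feed on it, and you could overlook a real benefit. I can only suspect this in your organism. The precedent is E. coli, which can grow on sorbose without its transporter genes sorAM, probably via other phosphotransferase systems, but cannot without the reductase gene sorE.

With one deletion, I would target mannitol-1-phosphate dehydrogenase, provided the genome offers no likely substitute. Test washed cells for 72 hours with mannitol as the only sugar, alongside parent and no-sugar controls. Then grow the mutant in juice with and without mannitol, because trapped sugar phosphate might inhibit it. If lowering the concentration doesn't remove any inhibition, attribute the fitness loss to nutrition and sensitivity together.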